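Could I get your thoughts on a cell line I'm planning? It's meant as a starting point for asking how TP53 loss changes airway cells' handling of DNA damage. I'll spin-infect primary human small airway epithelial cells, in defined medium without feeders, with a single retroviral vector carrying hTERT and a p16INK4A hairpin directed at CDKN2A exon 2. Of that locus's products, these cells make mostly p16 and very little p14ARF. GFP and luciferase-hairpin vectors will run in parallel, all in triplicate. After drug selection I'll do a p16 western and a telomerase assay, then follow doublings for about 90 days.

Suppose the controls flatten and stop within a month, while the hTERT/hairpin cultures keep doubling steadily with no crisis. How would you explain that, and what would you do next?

The timing helps separate two barriers to growth. At roughly two to three days per doubling, controls stopping within a month manage about 10 to 15 doublings. Losing roughly 50 to 100 base pairs each time removes only 0.5 to 1.5 kb from telomeres that are probably several kilobases long. This favours the p16-driven stress arrest typical of feeder-free epithelial culture. Ninety days allows roughly 30 to 45 doublings and a loss of 1.5 to 4.5 kb, so telomerase matters increasingly later.

One concern is that exon 2 is shared with p14ARF, so the hairpin should reduce both transcripts. To compromise the line, ARF would have to supply much of the p53 response being studied. However, these cells make very little, and DNA breaks activate p53 within hours through ATM and CHK2, largely independently of ARF. The overlap would matter more in later oncogene experiments, where ARF is induced.

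Another concern is takeover by a spontaneous p53-defective variant. A cell starting at one in 100,000 needs about 17 extra doublings to rival the population, or roughly five to seven weeks if its neighbours have stopped. That should produce a plateau followed by regrowth, which does not fit steady expansion in three cultures.

The likeliest explanation is therefore that p16 knockdown bypasses the early RB-dependent arrest while hTERT maintains telomeres, giving an immortalized line with functional p53. Single-component vectors would be needed to show that both are required. The next steps are to bank early stocks, confirm identity, karyotype and TP53 sequence, and check p53 and p21 induction a few hours after irradiation against early-passage parental cells. TP53 can then be knocked out alongside matched editing controls, with the background described as p16/p14ARF knockdown and arrest measurements interpreted in light of the reduced p16.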